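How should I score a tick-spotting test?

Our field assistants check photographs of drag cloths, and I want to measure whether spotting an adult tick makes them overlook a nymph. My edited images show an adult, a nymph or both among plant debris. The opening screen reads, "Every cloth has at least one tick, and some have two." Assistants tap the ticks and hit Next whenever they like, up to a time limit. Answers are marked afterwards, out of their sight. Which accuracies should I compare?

For each assistant, multiply the hit rate for lone adults by that for lone nymphs, then subtract the proportion of two-tick images on which both were tapped. The product is what independent detection predicts, and the shortfall estimates subsequent search misses.

Your opening screen will inflate that number, though. Someone who has seen no tick knows there must be one and keeps hunting. Someone who has tapped the adult has no such assurance. Lone nymphs therefore get extra effort, raising the prediction while two-tick performance stays about the same.

Real cloths can be clean, so write, "You may find no ticks, one or two." Let Next work without a tap, and add some clean cloths. Derive the single-tick images from the pairs by swapping either tick for debris, and show related images in different blocks.

The evidence comes from limited laboratory work, so try it on a few assistants first. If they miss lone nymphs mostly by running out of time, something probably still implies a guarantee. Share your exact wording and the separate accuracies alongside the score.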